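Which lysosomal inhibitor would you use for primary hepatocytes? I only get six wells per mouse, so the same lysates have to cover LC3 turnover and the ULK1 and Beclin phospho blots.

I'd use leupeptin, at 100 µM for the last two hours. It works well in hepatocytes and blocks lysosomal proteases without raising the pH, so it is less likely to disturb your phospho blots than bafilomycin or chloroquine, which can alter mTORC1 and AMPK signalling. It can still reduce amino acid recycling, so read phosphorylation from the inhibitor-free wells, which you need for LC3 turnover anyway.

I'd allocate the six wells like this:

1. Use two for control, with and without leupeptin.
2. Use two for treatment, with and without leupeptin.
3. Use the last two for a second treatment or a starvation control, again with and without leupeptin.

Calculate turnover as the LC3-II difference within each pair, and treat each mouse as one replicate.

If LC3-II accumulates poorly, add 20 mM ammonium chloride or switch to 100 nM bafilomycin for two hours. Both give a more complete block, but those wells should then be used only for flux. Bafilomycin can itself raise Beclin S90 phosphorylation in fed cancer cell lines, and your control pair would show whether hepatocytes do the same.

Lyse in about 150 µl per well of a six-well plate, with protease and phosphatase inhibitors, which should cover a 15% gel for LC3 and 8% gels for ULK1 and Beclin. Keep insulin and the time since the last medium change identical between mice, as both shift ULK1 phosphorylation.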